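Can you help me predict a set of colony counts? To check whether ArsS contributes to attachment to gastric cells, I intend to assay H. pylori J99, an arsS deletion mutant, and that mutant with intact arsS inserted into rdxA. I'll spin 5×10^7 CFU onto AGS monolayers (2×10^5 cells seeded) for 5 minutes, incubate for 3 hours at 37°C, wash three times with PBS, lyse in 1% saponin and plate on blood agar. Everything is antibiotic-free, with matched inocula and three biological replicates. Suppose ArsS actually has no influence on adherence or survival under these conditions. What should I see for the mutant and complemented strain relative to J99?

Your final count depends on how many bacteria reach the cells, stay through washing, survive lysis and grow. Matched inocula start the strains level, at a nominal 250 bacteria per seeded cell, and the spin brings them to the monolayer, reducing any contribution from motility. Washing discards unbound bacteria. Saponin then releases the attached ones and a small internalised fraction, while a few may have been retained on plastic. Losses to oxygen, detergent or coccoid conversion lower the absolute count, but on your supposition they affect the strains alike.

The one extra difference is that your complemented strain lacks functional rdxA. To mislead you, that would have to change binding or recovery by more than the assay's ordinary scatter. RdxA is a nitroreductase whose loss chiefly confers metronidazole resistance, and it has no established role in adhesion. With no drug present and only three hours of incubation, an effect that large is unlikely.

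You should therefore see about the same CFU per well for all three strains, with both the mutant and the complemented strain near 100% of J99. Expect replicate scatter of roughly tens of percent, with no consistent drop in the mutant and no rescue or overshoot on complementation.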